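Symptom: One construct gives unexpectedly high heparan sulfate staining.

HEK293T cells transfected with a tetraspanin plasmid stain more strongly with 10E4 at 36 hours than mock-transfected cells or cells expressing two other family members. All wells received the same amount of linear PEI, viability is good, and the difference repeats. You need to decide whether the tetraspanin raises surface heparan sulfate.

The usual first response is to match the PEI doses more carefully. This misses a possible cause: PEI promotes proteoglycan internalization, and a construct that resists the depletion looks elevated beside controls that do not.

Action:

1. Deliver the tetraspanin, empty vector and one control protein with Lipofectamine and, separately, with PEI. Keep untreated wells.
2. Collect all samples together without trypsin and stain with 10E4.
3. Compare both empty-vector samples with untreated cells first. If Lipofectamine also changes staining, use electroporation or a stable inducible line.
4. Verify similar surface tetraspanin levels using a probe that does not bind heparan sulfate.
5. From background-subtracted medians, calculate R = test / empty vector. Report log(R with PEI) − log(R with lipid), with a confidence interval across independent transfections.

Interpretation: Staining above both empty vector and untreated cells with each reagent supports a higher resting level. Recovery toward untreated levels with PEI alone suggests protection and should be reported as PEI-dependent. Support for this explanation is limited and mostly qualitative, so measure the depletion at your own dose and harvest time.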